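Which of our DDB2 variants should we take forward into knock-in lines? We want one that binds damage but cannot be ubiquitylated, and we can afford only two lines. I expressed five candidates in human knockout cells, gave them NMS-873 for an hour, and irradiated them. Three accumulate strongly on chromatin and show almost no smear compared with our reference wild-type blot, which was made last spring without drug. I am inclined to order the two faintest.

Hold the order, because those three may be normally ubiquitylated without the drug. Inhibiting p97 ahead of UV can make even wild-type DDB2 gather on chromatin with little ubiquitin attached, probably by depleting the free pool. Proteasome inhibitors can suppress the smear too.

Retest all five beside wild type without inhibitor. Make denatured, nuclease-treated lysates from unexposed cells and from cells 15 minutes after 30 J/m² UV-C. Express ubiquitin per recovered DDB2 relative to the unexposed vehicle control. Include wild type under your original pretreatment, since this effect varies among laboratories and you need to see whether it occurs in yours.

Choose variants that lack induction in drug-free cells while wild type responds clearly. They must also bind lesions, assemble the ligase and support XPC ubiquitylation. DDB2 without its first 40 residues makes a useful deficient control and a fallback candidate.

Drop any variant whose smear returns to wild-type strength once the drug is gone. A knock-in of that variant would not test what ubiquitylation does.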